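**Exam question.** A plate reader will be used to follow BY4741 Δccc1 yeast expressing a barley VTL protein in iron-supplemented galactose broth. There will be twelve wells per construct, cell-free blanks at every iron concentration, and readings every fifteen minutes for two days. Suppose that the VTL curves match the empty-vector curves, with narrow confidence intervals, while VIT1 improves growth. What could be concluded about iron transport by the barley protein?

**Model answer.** Cloudiness from precipitated iron is the obvious concern, but the matched blanks would reveal it.

The deeper limitation is that many precise measurements are being made on a single genotype. Complementation is a joint outcome of a gene and the cell receiving it, and error bars calculated within one strain contain no information about what another would do.

The narrow intervals would therefore establish only that the protein gives BY4741 little or no advantage under these conditions. Reading them as "no iron transport" could turn a false negative into a confident claim.

On high-iron agar, certain plant VTLs that do nothing for BY4741 Δccc1 restore some growth to Δccc1 in DY150, a W303 derivative. The reason is unknown and the evidence sparse. Whether broth behaves similarly needs checking.

The result should be called inconclusive, and the construct retested in DY150 Δccc1, which is also the better strain to start with. Wild-type, empty-vector and VIT1 controls should share that background. Alongside the growth curves, fivefold dilutions should be spotted on galactose agar with and without 5 mM FeSO4. Growth above the empty-vector mutant on iron would support removal of iron from the cytosol.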